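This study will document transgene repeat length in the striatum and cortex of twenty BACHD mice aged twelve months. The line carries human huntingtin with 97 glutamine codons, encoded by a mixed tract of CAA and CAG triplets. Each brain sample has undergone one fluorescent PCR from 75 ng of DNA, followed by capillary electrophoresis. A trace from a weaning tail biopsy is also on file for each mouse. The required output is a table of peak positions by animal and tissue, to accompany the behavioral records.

**Rationale.** The existing single reactions will be analyzed by routine fragment sizing.

Independent PCRs for every animal become necessary when a long, pure CAG tract has expanded into a broad mixture of lengths and local peaks within it are to be listed. Such peaks can differ between reactions even with thousands of genomes in the tube, possibly because few long templates amplify.

The tract in this line is interrupted throughout by CAA triplets, which keep it somatically stable, including in aged brain. The templates in a sample therefore have essentially the same length, and the peak position does not depend on which of them amplify. Additional reactions would be unlikely to change any entry in the table.

**Steps.**

1. We will confirm that the size standard was called correctly, that the no-template control is blank and that the signal is neither saturated nor too weak to size.
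2. We will take the tallest tooth of the transgene cluster as its position. Adjacent stutter teeth will be treated as part of the same allele.
3. We will convert fragment size to codon number by subtracting the flanking length and dividing by three, correcting mobility against a reference of known length.
4. We will overlay each brain trace on the same animal's tail trace, after normalizing both to total area, to confirm agreement in position and width.
5. We will rerun samples that fail technical checks. An unexpected size will prompt a check of sample identity and a fresh reaction.
6. We will tabulate one length per tissue per mouse, with its difference from the tail value.

**Interpretation.** Differences of about one repeat will be regarded as within ordinary sizing uncertainty. The completed table will be joined to the behavioral records by animal number.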